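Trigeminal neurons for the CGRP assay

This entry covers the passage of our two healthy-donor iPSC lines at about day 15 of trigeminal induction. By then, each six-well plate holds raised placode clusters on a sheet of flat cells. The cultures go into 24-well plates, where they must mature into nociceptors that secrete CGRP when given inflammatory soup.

1. **Lift the whole well with Accutase, flat cells included, and dissociate gently to single cells.** This choice matters most, because the flat cells appear to sustain peptidergic fate. Hand-picked clusters look cleaner, but they lose CGRP and become non-peptidergic. Skipping the passage leads to overgrowth.
2. Resuspend in medium with N2, B27 without vitamin A, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin.
3. Seed on Matrigel at 200,000 total cells/cm², or 380,000 per 1.9 cm² well. Matrigel and forskolin together limit apoptosis.
4. Grow until at least day 55. Do not sort or add antimitotics without testing the effect, since either could remove the supporting cells.
5. Co-stain for CGRP and a neuronal marker at maturity, because early CGRP appears with either fate. Most neurons should be positive.
6. Run the ELISA after 24 hours of soup, expecting roughly three to five times vehicle release. Keep forskolin equal, as it also stimulates secretion.

The evidence for this procedure is limited, so repeat steps 5 and 6 for every new line.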